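A tube of A2B5-positive, PSA-NCAM-negative cells from embryonic rat dorsal forebrain can pass a purity check and still hold mostly neurons. That profile picks out glial progenitors in spinal cord, but forebrain neurons share it. In general, matching a rule proves identity only where nothing else matches.

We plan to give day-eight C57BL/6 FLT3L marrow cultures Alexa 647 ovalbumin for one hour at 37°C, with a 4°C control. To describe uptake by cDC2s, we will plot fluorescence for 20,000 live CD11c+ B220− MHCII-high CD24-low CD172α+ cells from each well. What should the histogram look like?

Again a profile stands in for identity, so any cell sharing it contributes to the result.

| | Forebrain | Marrow culture |
|---|---|---|
| Wanted | Glial progenitors | cDC2s |
| Also selected | Neurons | DC precursors |
| Error | Transcripts diluted | Uptake inflated |

The direction comes from knowing these precursors, which capture antigen avidly although they prime T cells poorly. Expect a broad or two-humped histogram whose mean overstates cDC2 uptake.

Precursors can account for half the events, and are CD115+ CX3CR1+. Stain for both markers on ice, place boundaries with fluorescence-minus-one controls, and plot the subsets separately. Gate or sort cDC2s as double negatives, using CD83 to tell mature from immature. Expect their uptake to be modest, with the brightest cells among the double positives.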